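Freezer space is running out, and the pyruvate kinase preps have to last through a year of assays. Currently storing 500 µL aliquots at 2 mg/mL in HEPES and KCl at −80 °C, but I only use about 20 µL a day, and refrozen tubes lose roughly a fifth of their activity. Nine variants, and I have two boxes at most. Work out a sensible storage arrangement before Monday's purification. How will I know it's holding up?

I'd freeze one week's supply per tube and keep the thawed tube at 4 °C, so nothing gets refrozen. Assuming 20 µL of each variant per working day, that means 110 µL aliquots and about 11 mg per variant for the year. However, nine variants would need roughly 470 tubes, and two standard boxes hold only 162 to 200, so you'll need two tiers.

Use one 100-place box for reserves, with ten 500 µL tubes per variant. Fill the other with 110 µL working aliquots, about ten per variant. When those run low, thaw one reserve, keep a week's supply out, and split the rest into working tubes. That later material does get one extra freeze, so protect it by adding 20% glycerol to your HEPES and KCl, along with 5 mM MgCl2 and 1 mM fresh DTT or 0.5 mM TCEP. Keep the protein at 2 mg/mL or above, snap-freeze in liquid nitrogen, and thaw quickly before moving it to ice.

If you meant 20 µL a day in total, it's simpler. Freeze about thirty single-use 25 µL aliquots per variant in PCR tubes, bagged by variant in the boxes with the dividers removed.

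Before Monday, try the glycerol buffer on some existing protein, comparing activity after one and two freezes. Also start a five-day fridge test, ideally including your least stable variant. Anything losing more than 10% in the fridge should get daily aliquots. If refreezing still costs activity, try keeping each thawed reserve in 50% glycerol at −20 °C, where it stays liquid, using a freezer without automatic defrost.

To see how it's holding up, record each variant's specific activity fresh, after the first thaw, and monthly in triplicate under fixed conditions. Include a commercial pyruvate kinase control to catch deteriorating PEP, NADH or coupling enzyme, and investigate any repeatable drop beyond 10 to 15%. If your isoform is allosteric, check its PEP response and activation quarterly too, because regulation can drift before maximal activity does.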